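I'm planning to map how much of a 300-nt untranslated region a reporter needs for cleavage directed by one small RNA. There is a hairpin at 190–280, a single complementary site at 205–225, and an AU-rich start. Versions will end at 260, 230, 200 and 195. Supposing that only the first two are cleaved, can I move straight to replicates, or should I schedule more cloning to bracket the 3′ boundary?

**Best answer:** Your failures would fall partway through a structure, which often makes a boundary doubtful. Leftover material can suppress a remainder that is capable of working. In RNA trimming, a piece of hairpin may mispair with the core, so that activity disappears and then returns with a deeper cut.

That requires an intact core in the inactive construct. Your versions ending at 200 and 195 have lost the only sequence that the small RNA can pair with. Removing the rest of the hairpin cannot give it back, so there is no hidden activity to recover.

Go straight to independent replicates with your usual controls. Take 230, the end of the shortest active construct, as your working boundary.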